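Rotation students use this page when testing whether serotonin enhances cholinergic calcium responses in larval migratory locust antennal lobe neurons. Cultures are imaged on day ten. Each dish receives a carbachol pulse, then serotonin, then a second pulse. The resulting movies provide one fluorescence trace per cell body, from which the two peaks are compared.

Borrowing another insect's loading recipe is customary, but cultured locust neurons soon sequester and discharge several common AM dyes. The second peak then reads low, hiding enhancement.

1. Rinse for 10 minutes in L15 with 10 mM HEPES (pH 7.3), then add 8 µM Cal-520 AM in that medium for 90 minutes at 30 °C. This dye loads these cultures well.

2. Follow pilot dishes for a complete session, because loss rates are not established. Granular staining suggests trapped dye, and dimming without illumination suggests escape.

3. Challenge some pilots early and others late with 5 µM calcimycin. The ionophore skips the receptors and so tests the dye itself. Adjust loading or session length until both responses are strong and similar.

4. Run two pulses without serotonin. They should match and return to baseline, or a treatment effect will be ambiguous.

5. Finish every recording with calcimycin, and express each rise in background-corrected ΔF/F as a percentage of the calcimycin peak. Inspect values above about 110% for damage without automatically discarding them, since enhancement may be real.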